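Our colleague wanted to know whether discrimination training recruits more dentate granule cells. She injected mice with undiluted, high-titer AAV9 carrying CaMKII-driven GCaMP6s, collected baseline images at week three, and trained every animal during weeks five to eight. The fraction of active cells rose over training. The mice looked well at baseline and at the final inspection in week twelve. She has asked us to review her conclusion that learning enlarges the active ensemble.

The conclusion is premature, because the indicator could produce the same rise. Strong viral GCaMP6s expression makes granule cells more excitable and can cause generalized seizures, typically 6–8 weeks after injection. That overlaps her training. Seizures mostly subside afterward, so two normal inspections do not exclude them.

She should first search the whole-field fluorescence for very large events with a slow build-up, rapid rise, long plateau and decline. Affected mice must be reported and analyzed separately. Finding nothing would not clear the rest, since short sessions can miss seizures.

The decisive step is to repeat the experiment with GCaMP6f, which rarely provokes seizures under comparable delivery. Missing more small transients is the smaller cost. She should select the lowest usable dose in a full-length pilot with implants, recording EEG, EMG and video for 24–48 hours weekly alongside GFP controls. This also checks her preparation directly, as the supporting evidence is limited and effects on learning are untested.

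Finally, she needs untrained mice imaged at matching times after injection. Only an increase beyond theirs supports recruitment by learning.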